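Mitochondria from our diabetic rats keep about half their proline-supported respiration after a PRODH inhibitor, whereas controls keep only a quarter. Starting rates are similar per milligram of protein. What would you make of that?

My best bet is that more of the diabetic respiration comes from something other than proline. Similar starting rates can hide this: out of 100 units, controls might have 75 from proline and 25 from background, and diabetics 50 of each. I wouldn't conclude yet that their PRODH is resistant. I'd consider three explanations, in this order:

1. The diabetic preparations may carry more endogenous fuel, particularly fatty acids, which oxidise readily if malate is present. Wash with 0.1 to 0.5% fatty acid-free BSA, minimise malate, and let respiration settle with ADP before adding proline. Glutamate made from proline can also sustain respiration, so try adding the inhibitor first.

2. They may have spare PRODH capacity. If the respiratory chain limits the starting rate, extra enzyme won't raise it, but you will need more inhibitor before respiration falls. Blot for PRODH and assay it directly by proline-dependent DCPIP reduction in disrupted mitochondria.

3. The inhibitor may be reaching or inactivating the enzyme less effectively. For a competitive compound such as L-THFA, lower the proline or raise the dose. For an irreversible one such as N-propargylglycine, lengthen the preincubation without proline. A difference that disappears after disruption would fit either restricted access or spare capacity, and the blot helps separate them.

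The quickest test is to run both groups with and without proline, at the same protein concentration with saturating ADP, and titrate the inhibitor to a plateau. Finish with antimycin A to measure oxygen use outside the respiratory chain. If subtracting the no-proline rate removes the gap, it was background. If the corrected diabetic curve shifts right but reaches the same floor, look at capacity or access. If its floor stays higher, confirm that with a second inhibitor.

Check your existing traces first for a pre-proline baseline, and compare absolute inhibitor-sensitive rates per animal, normalised to citrate synthase as well as protein. If background explains it, your diabetic mitochondria actually have about a third less proline-dependent respiration, which could be the real finding.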